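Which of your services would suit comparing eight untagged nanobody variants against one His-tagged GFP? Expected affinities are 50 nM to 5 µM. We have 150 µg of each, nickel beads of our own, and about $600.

I'm an AI assistant and don't offer lab services, but the one I'd book is biolayer interferometry (BLI, often listed as Octet) at a university core. It covers your affinity range, and $600 will often buy a tray of sensors and a few hours at academic self-service rates. Get a quote that includes training, since a commercial full-service run would probably exceed your budget.

Load the GFP onto Ni-NTA sensors at about 5 µg/ml to a shift of 0.5 to 1 nm, using PBS with 0.1% BSA and 0.02% Tween 20 throughout. Screen all eight nanobodies at 1 µM, allowing about two minutes for association and five for dissociation. Then run six threefold dilutions of each, starting at 1 µM for tight binders and 20 µM for weak ones. At roughly 15 kDa, 150 µg is 10 nmol, and a series from 20 µM in 200 µl wells uses about 90 µg, so reuse the wells for replicates.

Include a GFP-loaded sensor in buffer to correct drift and an unloaded sensor in nanobody to check sticking. Fit the weak binders from their plateau responses, since their kinetics may be too fast to resolve. If the core has SPR instead, that works equally well and is more sensitive, though setup often costs more. ITC would need too much protein.

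If a ranking is enough, your own beads will do it almost free. Mix 0.5 µM GFP with 0.5 µM nanobody in 200 µl with 10 mM imidazole, which takes only 1.5 µg of nanobody. After 30 minutes, capture the GFP and compare the unbound nanobody with a no-GFP bead control on a gel with a sensitive stain, in triplicate. Expect roughly 70% depletion at a Kd of 50 nM, 40% at 500 nM and under 10% at 5 µM, so repeat the weakest with both proteins at 3 µM. Measuring the supernatant matters because washing would strip off your weak binders.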